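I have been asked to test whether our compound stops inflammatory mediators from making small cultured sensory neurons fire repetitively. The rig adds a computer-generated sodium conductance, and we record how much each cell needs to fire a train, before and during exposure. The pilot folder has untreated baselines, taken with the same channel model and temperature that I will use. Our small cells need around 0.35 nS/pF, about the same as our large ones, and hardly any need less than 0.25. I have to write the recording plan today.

I will keep the small neurons, as requested, because their baselines leave plenty of room for a fall. Cell size becomes a problem with this readout when small neurons start close to repetitive firing. Mediators then have little distance to move them, and medium–large cells give a much bigger signal. But ours start at 0.35 nS/pF, level with the large cells, so switching would gain me no extra range.

I will hold each cell at −65 mV and find rheobase with two-second steps. Then I will raise the conductance, rechecking rheobase, until that stimulus evokes more than three spikes. Dividing by capacitance gives the threshold. I will repeat this during exposure, scoring zero if the cell fires repetitively unaided, and compare before-minus-during differences between compound and vehicle, accounting for baseline.

Room to fall does not guarantee a response, so I still need a vehicle pilot and a few drift recordings without mediators. The pilot's mean shift and scatter will set my group size.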